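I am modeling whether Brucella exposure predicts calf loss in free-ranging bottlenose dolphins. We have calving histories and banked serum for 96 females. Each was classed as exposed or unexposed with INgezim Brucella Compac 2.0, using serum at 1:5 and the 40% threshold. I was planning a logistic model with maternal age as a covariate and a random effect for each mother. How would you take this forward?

Your exposure variable was measured at 1:5, a livestock dilution at which roughly one unexposed dolphin in four or five may test positive. Concentrated serum probably blocks the kit's antibody nonspecifically or through cross-reaction. Counting those females as exposed would tend to hide an association, and adjusting for age cannot repair that.

1. Reassay the bank in duplicate at a final 1:20, with 5 µL serum and 95 µL diluent per well. Avoid 1:40, where real positives start to disappear.
2. Compute inhibition as 100 × (1 − sample optical density / negative control optical density), and reclassify each female at 40%.
3. Alongside, titrate culture-confirmed sera and dozens of documented negatives from managed dolphins through 1:5, 1:10, 1:20 and 1:40. Confirm that 1:20 clears the negatives while retaining the positives.
4. Fit your model to the new classifications, then see how the estimate changes under plausible losses of assay sensitivity.

Describe 1:20 as provisional, because its support comes from few infected animals and faint responses in live females could be missed.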